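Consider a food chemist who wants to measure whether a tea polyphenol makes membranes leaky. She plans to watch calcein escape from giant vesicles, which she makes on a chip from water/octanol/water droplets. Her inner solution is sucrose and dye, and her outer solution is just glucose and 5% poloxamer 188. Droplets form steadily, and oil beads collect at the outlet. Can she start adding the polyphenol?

First she should count dye-filled vesicles in a small, membrane-labeled batch. Without glycerol, 5% poloxamer can rupture them as octanol separates, and oil beads appear either way. Labs see anything from almost complete loss to routine success, for unknown reasons. If hers burst, she should try 0.1% w/v outside. If oil then stays attached in her salt-free solutions, she can try confined flow near 1 mm/s, more lipid or negative charge, or one minute at 2,000 × g. Those remedies come from one setup, so she should count again afterward.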